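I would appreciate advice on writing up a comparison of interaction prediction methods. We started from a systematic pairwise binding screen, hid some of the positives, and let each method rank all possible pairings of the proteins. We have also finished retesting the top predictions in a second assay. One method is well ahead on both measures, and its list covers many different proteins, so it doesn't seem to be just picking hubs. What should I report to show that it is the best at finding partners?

Start by reporting how many entries in each list pair a protein with itself. Broad coverage is no reassurance, because every self-pair adds another protein. Homodimers are much denser than other interactions and they retest well, so they could explain both leads.

To see the size of that advantage, divide S/N by E/[N(N−1)/2], where N counts proteins, S self-interactions and E the other interactions.

Your main table should show precision and precision-recall area after you strike self-pairs from both the candidates and the hidden positives. Leave out training pairs too, refill each list to its original length, and include a degree-product baseline. In a second table, compare self-pair predictions with random and degree-ranked self-pairs.

Divide the finished assay by pair type as well. Give positives/(positives + negatives) with counts and confidence intervals, and list failures and autoactivators apart. If your leader had few pairs of different proteins tested, it remains unvalidated for partner finding until you assay its reranked list. Make the claim only if its advantage survives off the diagonal.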